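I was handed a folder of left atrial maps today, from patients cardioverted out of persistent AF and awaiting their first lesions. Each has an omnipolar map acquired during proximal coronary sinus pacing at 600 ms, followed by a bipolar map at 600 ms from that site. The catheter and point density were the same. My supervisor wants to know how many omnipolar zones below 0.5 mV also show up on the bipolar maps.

These voltages arise as a wavefront passes the electrodes, so they depend on the muscle, how often it is activated, and how the signal is measured. I should work out which of those changed between maps.

Had the omnipolar maps been taken during AF, rate would worry me. Tissue can lose voltage when activated rapidly and look normal at 600 ms, and I would need a 250 ms reference before dismissing a missing zone. But both sets here were recorded at 600 ms from one site. There is no difference in rate to hide anything, and fast pacing would answer a different question.

I will do the straightforward comparison. I will pair points within 3 mm along the surface, apply 0.5 mV to both maps, and divide the matched omnipolar zones by all omnipolar zones. I will also summarise the paired voltage differences and see whether the count shifts with the overlap I require. Where the maps disagree, I will inspect contact, registration and bipole orientation, and report unmatched zones as not reproduced.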